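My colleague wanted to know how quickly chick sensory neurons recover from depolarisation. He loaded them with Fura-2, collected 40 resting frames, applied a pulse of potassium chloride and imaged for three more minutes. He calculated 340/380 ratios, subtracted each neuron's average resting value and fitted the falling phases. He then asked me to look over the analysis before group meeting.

One step is missing. The two Fura-2 signals can fade unequally, leaving a sloping ratio that biases recovery times even after a constant is subtracted. He should fit D(t) = a·exp(−bt), with b of either sign, to the field-averaged ratio in the 40 resting frames, provided they are quiet. The closing frames must stay out, because calcium often remains high there and fitting them would erase real response. He should then project D forward, multiply every neuron's ratio by D(0)/D(t), and repeat his baseline subtraction and decay fits.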